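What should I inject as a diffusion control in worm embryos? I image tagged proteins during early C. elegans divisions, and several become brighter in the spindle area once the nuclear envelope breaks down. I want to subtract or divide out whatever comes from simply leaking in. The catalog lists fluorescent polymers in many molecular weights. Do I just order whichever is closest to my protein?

The polymer matters more than the weight. Start with nonreactive, red-labeled polyethylene glycol (PEG), large enough to stay outside intact nuclei. Dextran, the usual purchase, builds up in the spindle area with similar timing across sizes, whereas PEG does not. Dividing by dextran can therefore make an enriched protein look passive.

Published support is slim, so confirm that your PEG alone levels off at a spindle-to-cytoplasm ratio near one. If it runs clearly higher, switch dye or polymer. Otherwise, divide your protein's ratio by PEG's after it levels off. A result above one indicates enrichment, though not necessarily binding.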